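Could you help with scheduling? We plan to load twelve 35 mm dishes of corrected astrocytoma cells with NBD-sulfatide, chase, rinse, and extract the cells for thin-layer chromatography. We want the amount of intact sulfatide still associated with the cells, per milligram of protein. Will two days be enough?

Rinsing before measuring can add work, because any target that washes away must be accounted for. Washing salt from soil minerals, for instance, also removes carbon that belonged in the total. Your cells will export most of their fluorescent products, so measuring turnover would mean processing the chase medium too. But you want the intact lipid that remains, and its band is the same wherever the products go.

Two days will do. On the first morning, give each dish 5 nmol in 1.5 µL methanol mixed with 1.5 µL FuGENE HD, which carries in three to four times as much of this anionic lipid as albumin. Wash after six hours, chase for 18, then rinse, extract and run the plate.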